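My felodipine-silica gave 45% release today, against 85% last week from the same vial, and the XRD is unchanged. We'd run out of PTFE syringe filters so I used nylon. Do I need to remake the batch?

No, keep the batch. The nylon filter is by far the likeliest cause, because it can adsorb a lot of a hydrophobic drug like felodipine from dilute aqueous samples. The same vial and unchanged XRD also point towards the measurement.

To confirm it, take one fresh dissolution sample, centrifuge it to remove the silica and split the supernatant. Measure one part directly and the other after passing it through a new nylon filter, just as you did today. Do this promptly, since supersaturated felodipine can precipitate on standing. A lower filtered reading confirms the loss. You can also filter a known standard in your medium, at a similar concentration.

For the repeat run, you have a few options:

- Hydrophilic PTFE, or whichever type you used before, is best because it keeps the results comparable. Keep the same pore size and discard volume.
- Centrifuging works until those arrive. Spin for two to three minutes at about 13,000 g, then immediately dilute the supernatant with methanol to keep the drug dissolved. Early points may read slightly high because release continues until separation.
- Regenerated cellulose or PVDF may do, provided a filtered standard recovers about 98 to 102%. Test successive millilitres to see how much you need to discard.

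Don't apply a correction factor to today's numbers, as the loss varies with concentration and volume filtered. Record the filter change and rerun.

If nylon turns out to be innocent, check the medium next, especially the surfactant concentration, and make a fresh standard. Felodipine is light sensitive, so protect the solutions, then assay the powder by extracting it into methanol. I'd only consider remaking it if the assay is low, or release stays low with fresh medium and PTFE filters. In the latter case, look first by DSC or polarised light microscopy for a little crystallinity that XRD could have missed.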